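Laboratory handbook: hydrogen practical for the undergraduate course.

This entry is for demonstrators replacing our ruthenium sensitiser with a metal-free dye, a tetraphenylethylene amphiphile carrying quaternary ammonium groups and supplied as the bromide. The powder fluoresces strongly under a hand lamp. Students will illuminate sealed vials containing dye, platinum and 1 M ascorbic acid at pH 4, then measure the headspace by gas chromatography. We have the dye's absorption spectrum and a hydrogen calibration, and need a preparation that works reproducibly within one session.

Establish that the dye forms particles in the donor solution before the class uses it. Flexible emitters of this kind lose excitation through molecular motion unless they are packed together. Molar ascorbate looks salty enough to drive packing, but it can dissolve a cationic dye instead.

1. Titrate sodium iodide into 0.1 mM dye in 1 M ascorbic acid at pH 4, covering zero to about 50 mM. Charge-diffuse iodide pairs with the headgroups and enters the aggregate. The bromide supplied with the dye is much less effective.

2. Choose the concentration at which fluorescence quantum yield has risen and levelled off, and confirm particles by microscopy. Repeat this whenever the medium changes, because dilute buffer may need far less iodide.

3. Add 3 nm platinum nanoparticles to fresh dye solution, to about 8 µM platinum. Then add the chosen amount of iodide. A starting dose is 25 µL of 1 M sodium iodide per millilitre of final mixture, giving 25 mM. Do not omit it to protect the platinum, which can still evolve hydrogen in its presence.

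4. Mix quickly at room temperature and give all vials the same thermal history. Heating and slow cooling can cut activity roughly tenfold, probably in part because larger crystals expose less surface. Fluorescence may fall much less, so it cannot stand in for a rate measurement.

5. Purge with nitrogen to remove oxygen, and stir under white light at 100 mW/cm². Check that the lamp overlaps this dye's absorption.

6. Include a matched vial with water in place of iodide solution. Also filter a reacted suspension and test the filtrate and the solid, resuspended in the same medium. Activity should depend on assembly and remain with the solid.

The amounts and the heating penalty rest on limited work with a different dye family. Rehearse with replicate vials before fixing the class recipe.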